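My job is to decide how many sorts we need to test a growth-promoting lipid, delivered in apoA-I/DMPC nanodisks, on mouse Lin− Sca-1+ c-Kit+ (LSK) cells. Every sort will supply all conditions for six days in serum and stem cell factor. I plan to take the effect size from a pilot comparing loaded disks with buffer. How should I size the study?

Differences between sorts would worry most people, but having every condition in each allows pairing.

My pilot, though, compares a whole package with nothing, so its effect includes whatever the wrapping does. Overexpressing even unrelated proteins in fly clock cells can shift daily activity, possibly through expression burden, and controls making no extra protein miss that.

The disk is my equivalent. If it supplies some growth, I will overestimate the lipid's effect and book too few sorts to detect it.

Empty disks can indeed increase total and LSK numbers without detectable β-catenin stabilization, whatever HDL does in vivo. The cause is unknown, so I must measure their share. I will add them to the pilot at matched lipid, apoA-I and feeding, then size the study from the loaded-to-empty ratio of absolute LSK counts and its variation between sorts.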